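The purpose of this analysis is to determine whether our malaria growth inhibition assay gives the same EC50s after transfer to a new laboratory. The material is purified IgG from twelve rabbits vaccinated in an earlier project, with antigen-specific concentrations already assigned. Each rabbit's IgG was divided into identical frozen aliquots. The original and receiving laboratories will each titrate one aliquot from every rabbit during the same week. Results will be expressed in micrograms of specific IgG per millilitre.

**Design rationale.** Archived IgG can mislead when it serves as the comparator for a vaccine given to a later set of animals. Cohorts can differ in potency per microgram even under identical vaccination, and that situation calls for a concurrently immunized comparator. In this transfer, both laboratories test IgG from the same rabbits and the same bleeds. No cohort difference can enter the contrast, so the stored aliquots suffice and no animals will be immunized.

**Estimation.** Each laboratory will fit a four-parameter logistic curve against log specific IgG concentration and interpolate one EC50 per rabbit. Samples that never approach 50% inhibition will be reported as lower bounds.

**Comparison.** For each rabbit, we will subtract the original laboratory's log EC50 from the receiving laboratory's. The confidence interval will be the mean difference plus or minus t × s/√n, where s is the standard deviation of the differences, n is the number of pairs and t is Student's critical value. We will exponentiate these limits and accept the transfer if both lie within the margin agreed before testing.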